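Skimming a reward-learning paper, I would take more choices of the worse option to mean more exploration. I could easily be wrong. Once the rewards have swapped, the worse option is generally the one previously preferred, and habit lingers after values are relearned. A stubborn participant can therefore look curious.

What I take from this reading is that a score collects everything that pushes it upwards, whatever label we attach. That bears on my next job.

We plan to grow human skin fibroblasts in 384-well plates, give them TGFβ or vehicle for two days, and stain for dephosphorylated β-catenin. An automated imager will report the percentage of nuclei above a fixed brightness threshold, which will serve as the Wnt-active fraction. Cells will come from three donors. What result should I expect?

Crossing that threshold is my version of choosing the worse option, because there is more than one reason to do it. Signalling corresponds to exploration, and a larger cellular stock of β-catenin to habit. If the stock grows, I should expect more positive nuclei, and would overstate activation.

In intestinal fibroblasts, TGFβ can enlarge that stock, nuclear and dephosphorylated pools included, without canonical transcription following. I can only suspect it in skin, particularly as findings are mixed and activation there could be real. To find out, I'll stain total β-catenin with a whole-cell marker and have the imager calculate nuclear:cytoplasmic ratios per cell, after secondary-only background subtraction. APC knockdown should raise the ratio, while simple accumulation should leave it about level. I'll compare within donors, report both intensities, and require AXIN2 induction before calling the treated cells Wnt-active.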